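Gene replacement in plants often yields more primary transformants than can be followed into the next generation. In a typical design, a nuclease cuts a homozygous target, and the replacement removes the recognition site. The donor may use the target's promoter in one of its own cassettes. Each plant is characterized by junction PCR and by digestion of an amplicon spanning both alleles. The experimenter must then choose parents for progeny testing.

The intuitive choice is a half-digestible plant with a correctly sized junction. However, a donor carrying the target's promoter can recombine to form that junction and integrate elsewhere, and partial resistance may reflect changes outside the germline. With such donors, first advance fully resistant plants showing any junction, even an oversized one, which one-sided targeting can produce. Provided the control digests completely, resistance probably signals the strong, early cutting that favors heritable replacement. Evidence is limited, and end joining also destroys sites, so confirm replacement in selfed offspring.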